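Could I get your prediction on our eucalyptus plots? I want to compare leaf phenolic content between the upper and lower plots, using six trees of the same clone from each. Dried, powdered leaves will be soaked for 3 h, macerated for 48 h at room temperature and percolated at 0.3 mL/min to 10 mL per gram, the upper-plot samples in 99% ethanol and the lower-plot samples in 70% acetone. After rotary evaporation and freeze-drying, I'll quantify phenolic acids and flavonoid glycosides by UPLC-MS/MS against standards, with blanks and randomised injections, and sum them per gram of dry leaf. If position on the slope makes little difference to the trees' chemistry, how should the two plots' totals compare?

The thing I notice is that each plot gets its own solvent, so you're measuring extraction efficiency along with slope position. The water in 70% acetone swells dried leaf powder and helps dissolve polar phenolic acids and glycosides. Nearly anhydrous ethanol penetrates that material less well and usually recovers less of them. Long maceration helps, but at room temperature and only 10 mL per gram I wouldn't expect both extractions to be exhaustive.

Could anything downstream correct that? Standards, blanks and randomised injections control the measurement of what reached the extract, and dividing by leaf mass can't restore what stayed behind. Six trees per plot would just repeat the bias. I'd extract all twelve with the same solvent, or split each powder and use both, in which case the plots should agree within each solvent.

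As planned, though, the lower plot will probably give the higher total even if the trees are chemically alike, because its leaves were extracted in aqueous acetone.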